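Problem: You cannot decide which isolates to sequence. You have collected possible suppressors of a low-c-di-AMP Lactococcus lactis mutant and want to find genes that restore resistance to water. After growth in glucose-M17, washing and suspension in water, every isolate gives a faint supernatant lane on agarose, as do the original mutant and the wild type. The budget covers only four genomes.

Action: Rescreen before choosing. Glucose-M17 can make even the unsuppressed mutant stable in water, so these lanes cannot identify suppressors. Heart infusion and added NaCl carry the same risk. Maintain stocks as before, but grow the test cultures from 1:100 inocula in unsalted glucose-yeast extract broth to about OD600 0.5. Reserve salt for a rescue control. Because the medium effect is documented only narrowly, first confirm that your original mutant now releases more DNA and rRNA than the wild type. Then sequence isolates whose lanes remain faint under those conditions.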